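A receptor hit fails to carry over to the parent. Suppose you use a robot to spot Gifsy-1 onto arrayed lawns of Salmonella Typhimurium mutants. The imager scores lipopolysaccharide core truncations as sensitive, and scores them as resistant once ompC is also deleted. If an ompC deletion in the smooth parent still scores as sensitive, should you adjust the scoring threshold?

This pattern can be real. Truncation also sheds O-antigen, letting Gifsy-1 enter through OmpC without the branch galactose it needs on smooth cells. Automated spotting misses that requirement just as hand plating does.

Add a waaB deletion of the smooth parent, with O-antigen verified by silver stain, plus its complemented derivative and a rough control with a full core. Check adsorption even for lawns scored as sensitive. Leave the threshold alone, and if the waaB lawn resists until complemented, report the galactose as required in the parent and OmpC as a route into rough cells.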